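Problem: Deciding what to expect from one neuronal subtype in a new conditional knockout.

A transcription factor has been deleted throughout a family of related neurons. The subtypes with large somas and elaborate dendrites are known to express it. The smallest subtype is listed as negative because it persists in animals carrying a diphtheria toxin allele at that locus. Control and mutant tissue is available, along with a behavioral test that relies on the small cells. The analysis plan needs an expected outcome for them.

Do not enter "no change" on the strength of survival. A weakly active locus may make too little toxin to kill a neuron, yet normally supply enough factor to shape it.

Action: Identify the small cells in controls by retrograde labeling and perform fluorescent in situ hybridization. Record mean intensity minus background for each cell, using knockout tissue to check specificity. If this sensitive assay finds nothing, expect no direct effect.

If there is signal, order the subtypes by expression and see which traits follow that order. Predict that deletion shifts those traits toward the low end in every subtype, so the smallest cells become smaller still. Compare matched regions, confirm identity with independent markers, and count cells to exclude loss. Score the strength and consistency of the behavior, because impaired animals may still pass the test.

Limits: This expectation rests on limited evidence from one factor, so obtain effect sizes from a pilot. Assigning a deficit to gene loss in the small cells requires deletion restricted to them.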